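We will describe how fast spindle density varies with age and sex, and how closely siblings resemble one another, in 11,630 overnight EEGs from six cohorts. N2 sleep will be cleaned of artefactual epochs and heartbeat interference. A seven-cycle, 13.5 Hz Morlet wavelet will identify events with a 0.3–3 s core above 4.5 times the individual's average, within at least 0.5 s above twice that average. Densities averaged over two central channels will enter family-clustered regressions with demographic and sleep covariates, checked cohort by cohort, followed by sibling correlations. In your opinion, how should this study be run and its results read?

I start from what this kind of detector was built for: adult N2 sleep, in which brief bursts near 13.5 Hz stand well above a quieter background. It relies on spindles falling within its passband and on the person's average being a sensible yardstick. Cleaned central N2 recordings broadly satisfy both, but I want to check the extremes of age.

Spindles are slower in young children, so a fixed frequency could mistake maturation of frequency for a rise in number. Seven cycles gives a spectral standard deviation of roughly 2 Hz, however, so shifts of half a hertz barely matter, and the relative threshold partly compensates. A peak near 11 Hz would be attenuated substantially, which matters if young children are included. The same breadth admits some slow spindles, although central channels favour fast ones.

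The yardstick is my other concern. Dividing by the individual's average removes differences in amplifier gain and overall attenuation by the skull, but that average contains both background and spindles. Abundant spindles raise their own threshold, which tends to compress differences, while weak spindles in older people may fall below it. That can change the size of an age slope, but is unlikely to invent a broad trend repeated across cohorts. Heartbeat removal deals with an obvious contaminant that could otherwise track body build and sex.

I would run the study as planned, estimating age effects within cohorts before joining them into one curve, and repeating detection at a neighbouring frequency and threshold, with a look at spectral peaks in any children. Sibling correlations should use residuals adjusted for age, sex and cohort. I expect density to decline through later adulthood, be modestly higher in women and correlate positively between siblings. I would read these as real cross-sectional differences in detectable fast spindles, with sibling resemblance reflecting both genes and shared environment.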